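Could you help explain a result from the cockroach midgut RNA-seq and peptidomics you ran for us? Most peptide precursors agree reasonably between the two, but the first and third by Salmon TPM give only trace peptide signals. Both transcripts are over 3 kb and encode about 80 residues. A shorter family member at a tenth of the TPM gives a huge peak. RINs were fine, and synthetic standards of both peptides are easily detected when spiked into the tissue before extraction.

The likeliest explanation is that our TPMs overstate those two precursors. Only about 240 bases of each transcript are coding, and Salmon counts reads along the whole length. Some peptide genes have far deeper coverage over a long 3′ UTR than over the coding region, for reasons that are unclear, giving a high TPM with little peptide-coding mRNA. A repeat, an overlapping transcript or a misassembled join could do the same. Your RINs and spike recoveries argue against degradation or poor detection.

The first thing for us to check is read coverage along both transcripts, using the shorter family member and other transcripts of about 3 kb for comparison. If reads pile up outside the coding region, we should identify that sequence and correct any faulty models. Even if the models are right, we should rerank all precursors by coding depth (aligned bases within the coding sequence divided by its length), since length normalisation alone cannot fix uneven coverage. This needs no new tissue. You could confirm it by qPCR of the coding region and the pileup, using random-primed cDNA.

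If coding coverage really is high, the next suspect is processing, because the standards only validate the forms we predicted. We would search again for extended, amidated, pyroglutamate and sulfated forms, and reduce and alkylate if there are cysteines. Failing that, the peptides may be rapidly secreted or poorly translated, and analysing the medium from incubated midguts would help separate those.

For now, please don't describe these two as the dominant midgut peptides. The shorter relative may well be more abundant, though it needs its own standard to establish that.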